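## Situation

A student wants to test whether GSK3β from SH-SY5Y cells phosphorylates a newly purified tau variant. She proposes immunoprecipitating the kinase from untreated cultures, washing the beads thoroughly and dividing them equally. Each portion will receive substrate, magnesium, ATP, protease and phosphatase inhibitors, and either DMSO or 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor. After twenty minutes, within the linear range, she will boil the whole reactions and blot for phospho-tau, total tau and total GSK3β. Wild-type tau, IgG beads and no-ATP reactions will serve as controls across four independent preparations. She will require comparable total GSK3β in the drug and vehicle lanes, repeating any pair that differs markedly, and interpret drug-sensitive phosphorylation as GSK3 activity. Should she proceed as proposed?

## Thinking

My first question is whether demanding equal total GSK3β could discard a real drug effect. In living cells, an inhibitor might alter the kinase's abundance or recovery, making that rule a source of bias. Here, though, the cultures are untreated, the beads are split before the drug arrives, and the whole reaction is boiled. With protease inhibitors present and no later wash, CHIR99021 has no plausible route to changing the amount of kinase in a lane. A marked difference would point to bead pipetting or transfer, so repeating that pair is sensible.

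Could the inhibitor be lost or outcompeted? It binds reversibly, but it remains in the tube throughout. I know it as a low-nanomolar inhibitor, so 10 µM should leave ample margin at usual assay ATP concentrations. That dose could affect some other kinases, but a false assignment would need one that both survives thorough washing in a GSK3β precipitate and responds to the drug. With IgG beads covering nonspecific carryover, that is a small risk. Her wording, GSK3 activity, also allows for the drug's inability to distinguish the two isoforms.

Priming deserves a thought, since GSK3β prefers many substrates already phosphorylated nearby and purified tau may lack those marks. However, I know that it also phosphorylates tau without priming, including in the commonly blotted region around serines 396 and 404. Wild-type tau will show whether this preparation and antibody can detect the reaction. The no-ATP lanes will reveal phosphate already on the substrate or antibody binding to unmodified protein.

The precipitating antibody's heavy chain runs near both GSK3β and some tau isoforms, but the IgG and no-ATP lanes should expose that interference, and it would not mimic a signal that needs ATP and disappears with the drug. The reaction is within its linear range, and four independent preparations provide real replication.

Each objection is either covered or does not apply to this arrangement. I am confident that the experiment can support her intended conclusion about phosphorylation in vitro, and she should proceed as proposed.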